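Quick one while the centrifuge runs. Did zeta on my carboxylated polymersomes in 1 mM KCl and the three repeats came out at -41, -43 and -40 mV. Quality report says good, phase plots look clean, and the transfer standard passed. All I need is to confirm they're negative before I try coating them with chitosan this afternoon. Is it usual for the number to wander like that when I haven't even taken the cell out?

Yes, that's normal, and your polymersomes are clearly negative. Each repeat is a separate estimate of mobility, so a few mV of scatter is expected even with the cell untouched. Go ahead with the coating.

Add the vesicles dropwise to stirred, excess chitosan at about pH 5 to 5.5, where both are charged. Adding them in that order avoids lingering near neutral charge, where they clump.

Keep some uncoated sample and measure it alongside the washed, coated vesicles in the same dilute buffer at that pH, since chitosan loses much of its charge near pH 7. A flip to roughly +20 to +40 mV with only a modest size increase is what you're after.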